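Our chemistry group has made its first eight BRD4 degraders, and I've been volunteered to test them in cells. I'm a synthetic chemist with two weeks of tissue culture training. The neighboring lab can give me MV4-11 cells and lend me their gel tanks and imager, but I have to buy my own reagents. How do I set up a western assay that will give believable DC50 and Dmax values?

Use a short, fixed treatment, a known degrader as a benchmark, and a blot you have shown to be linear.

1. Buy a knockout-validated BRD4 antibody, secondary matched to the imager, total protein stain, 3 to 8% Tris-acetate gels that fit the tanks, matching buffers, nitrocellulose, RIPA, protease inhibitors, Benzonase and a BCA kit. Use dBET6 as the benchmark for cereblon or MZ1 for VHL.

2. Grow mycoplasma-tested cells in suspension in the donor lab's medium, usually IMDM or RPMI with 10% FBS, at 0.2 to 1 million per mL.

3. Blot 2.5 to 40 µg of untreated lysate. Choose a load near the top of the linear range, and establish the smallest fraction you can measure, since that limits your Dmax claim.

4. Treat 2 million cells in 2 mL for four hours, holding DMSO at 0.1%. Screen at 10, 100 and 1,000 nM, then run ten threefold dilutions around each active range, with two vehicle lanes per gel.

5. Pellet at 300 g, wash in cold PBS and lyse in 60 µL RIPA with inhibitors, Benzonase and 2 mM magnesium chloride. The nuclease helps release chromatin-bound BRD4.

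6. Load equal protein, wet-transfer cold overnight at about 30 V, and image total protein before probing. Long BRD4 runs near 200 kDa. Quantify the same isoform throughout, using unsaturated images.

7. Normalize to total protein, then vehicle, and fit a four-parameter curve, excluding and reporting any high-dose rebound (the hook effect). Dmax is 100% minus the bottom plateau. Report three independent experiments, the treatment time, and whether DC50 means the curve midpoint or 50% remaining.

For your best compounds, confirm rescue by a one-hour pretreatment with 1 µM MLN4924 or 10 µM MG132, and make an analog that cannot bind the ligase. Check viability too, because BRD4 loss kills MV4-11 and confounds overnight treatments.

Practice on the benchmark until two runs agree within about twofold. If many more compounds are coming, a HiBiT-BRD4 plate assay will be much faster.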